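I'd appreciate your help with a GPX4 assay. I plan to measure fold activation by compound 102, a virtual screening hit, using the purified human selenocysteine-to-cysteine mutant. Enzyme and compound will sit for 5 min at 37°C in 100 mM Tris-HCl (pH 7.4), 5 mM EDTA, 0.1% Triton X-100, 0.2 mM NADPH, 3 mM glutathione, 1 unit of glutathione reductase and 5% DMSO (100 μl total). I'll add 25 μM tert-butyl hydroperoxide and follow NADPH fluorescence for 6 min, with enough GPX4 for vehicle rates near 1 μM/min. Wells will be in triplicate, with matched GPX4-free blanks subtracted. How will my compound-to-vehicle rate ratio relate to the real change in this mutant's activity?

During the five-minute wait, the mutant sits in 3 mM glutathione with a regenerating system, so it should meet the peroxide in its reduced state. It then cycles between oxidation and reduction, with glutathione in more than hundredfold excess over peroxide and the same DMSO and detergent in every well.

Each glutathione disulfide released meets a reductase that the compound could conceivably stimulate. However, one unit in 100 μl represents a nominal capacity of 10,000 μM/min against a flux near 1 μM/min. Even far below saturation, the reductase keeps up within seconds, and making it faster cannot consume disulfide that has not yet formed. Direct NADPH oxidation by the compound is removed by the matched blanks.

Over six minutes, the enzyme sees about 6 of its 25 μM peroxide disappear, plus some background loss, while NADPH falls only about 3%. If the rate is fully proportional to peroxide, a slope across the whole window would show a true 1.5-fold activation as roughly 1.4 and a twofold activation as roughly 1.8. This compression is modest unless activation is large.

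The compound could also absorb or quench NADPH fluorescence, which would scale the slope. Nothing given suggests this, and any important effect would be obvious in the blanks' starting fluorescence.

The blank-subtracted ratio should therefore be a good approximation of the mutant's real fold change under these conditions. Any error is likely to be a slight underestimate, minimised by using the early linear portion of faster traces.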